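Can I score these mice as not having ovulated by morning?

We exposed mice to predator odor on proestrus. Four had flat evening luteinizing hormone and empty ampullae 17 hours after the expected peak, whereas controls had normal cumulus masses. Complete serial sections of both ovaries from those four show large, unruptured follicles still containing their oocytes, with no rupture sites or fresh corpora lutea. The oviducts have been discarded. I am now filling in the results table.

Yes, you can. Empty ampullae are ambiguous when a stressed mouse might have ovulated early, because her oocytes could have traveled further down. In that case you would search both oviducts from end to end before scoring her. Your sections already exclude that explanation. An early ovulation would have left ruptured follicles or fresh corpora lutea, and these ovaries have neither and still hold their oocytes. You therefore have no need of the discarded oviducts. Enter all four as having no ovulation by the time of collection, just as you planned.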